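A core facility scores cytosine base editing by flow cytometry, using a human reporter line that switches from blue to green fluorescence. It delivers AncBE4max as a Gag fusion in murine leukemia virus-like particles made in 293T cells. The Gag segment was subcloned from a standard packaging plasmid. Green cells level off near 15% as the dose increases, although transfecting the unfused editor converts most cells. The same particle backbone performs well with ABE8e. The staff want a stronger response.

**Question 1. Which change should the facility test first?**

It should resynthesize the fusion's Gag segment with human-optimized codons, preserving every amino acid. Gag and editor form one translation product, so native viral codons in Gag can limit the editor available for packaging. The export signals, protease cleavage site, localization signals, tag and editor sequence stay as they are, as does the separate Gag-Pol helper. About twice the cargo is a reasonable hope, with editing gains that vary by target.

**Question 2. Why do the existing controls fail to implicate the deaminase?**

The transfected editor has no Gag attached, so it says little about production of the fusion. ABE8e acts so quickly that it may succeed despite sparse loading. The fluorescence plateau is also ambiguous, because helper Gag-Pol assembles particles without cargo, and poorly filled particles could exhaust the cells' capacity for uptake. A cytometer cannot distinguish scarce enzyme from slow enzyme.

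**Question 3. How should the test be run and interpreted?**

Prepare native and recoded particles side by side. Give each 75 cm² flask 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid. Quantify editor by Cas9 or tag ELISA and capsid by p30 ELISA. Estimate particles as 0.2 × p30 molecules / 1,800, assuming that 20% of p30 is in particles with 1,800 copies each. The editor-to-p30 ratio separates fuller particles from more numerous ones.

Titrate both preparations on the reporter, then compare them at one matched dose at several genomic sites, pairing by site. More cargo with more editing indicates a supply limit. Unchanged cargo calls for checking fusion expression and varying the fusion-to-helper ratio. More cargo without more editing points toward guide loading, cargo release, uracil repair or deaminase activity. Support for recoding is limited and its mechanism is unknown, so the facility should report efficiency for the formulation it actually measured.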